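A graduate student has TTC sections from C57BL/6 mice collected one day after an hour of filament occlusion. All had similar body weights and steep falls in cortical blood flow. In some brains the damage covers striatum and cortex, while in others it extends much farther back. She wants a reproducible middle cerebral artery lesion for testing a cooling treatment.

Each infarct maps the territory that lost its blood supply. The filament blocks the middle cerebral artery, but surgeons usually close the common carotid too. In about half of C57BL/6 mice, the posterior cerebral artery has no basilar connection and depends on that carotid. These animals can also lose hippocampus and thalamus, giving roughly twice the volume.

Three requirements follow. First, posterior supply must continue, so insert through the external carotid stump and leave the common and internal carotids open. Second, that blood must get into the posterior artery, so use a 1.5 mm coating that leaves its origin clear. Third, the target must still become deeply ischemic, so tie the pterygopalatine artery, a source of collateral flow, until the filament comes out.

The reasoning predicts a Doppler fall of more than 80% with intact posterior structures. Test both predictions, since the probe cannot reveal posterior ischemia. Supporting evidence is limited and other laboratories' findings are mixed, so she should section a pilot series before adding cooling.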